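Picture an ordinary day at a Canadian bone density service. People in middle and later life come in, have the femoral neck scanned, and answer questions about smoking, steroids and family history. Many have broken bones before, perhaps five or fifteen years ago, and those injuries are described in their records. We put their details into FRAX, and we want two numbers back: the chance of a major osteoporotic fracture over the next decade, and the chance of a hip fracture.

Now think about what happened to those records. A whole fracture history was squeezed into the word "yes". Yet where and how often someone has fractured still matters years later, even when we know their bone density. We have to put that information back ourselves.

Begin with someone aged at least 40 whose fractures all predate the scan by more than two years. Anything fresher needs its own recency adjustment. Count the separate low-trauma fractures that were clinically diagnosed, skipping skull, neck, hands, ankles and feet. Run the Canadian model with femoral neck density, saying yes to prior fracture if you counted any.

Then ask two questions, in order. Were there at least two fractures? If so, multiply major fracture risk by 1.3 and hip risk by 1.7, and stop there. Any two qualifying sites will do. If there was only one, was it a clinical vertebral fracture? If so, multiply major fracture risk alone by 1.3. Everyone else keeps their numbers, and that, surprisingly, includes the person with one old hip fracture.

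Only now do you look at the thresholds, usually 20% and 3%. Someone with two old fractures and scores of 19% and 2.5% seems to be below both. Corrected, they stand at about 25% and 4.3%.

How firm is this? It rests on mostly female patients from one province, without outside confirmation. The hip factor is loose, and exactly two fractures may add less, so keep the raw scores for comparison. Don't assume it extends to other national models, FRAX without density, or symptomless vertebral fractures on an image.

With follow-up data, you can test it. Take a random two-thirds of your cohort and, for each history, divide observed ten-year cumulative incidence by average predicted risk, counting death as a competing event. Keep ratios whose confidence intervals exclude one as your multipliers, and see whether observation and adjusted prediction agree in the final third.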